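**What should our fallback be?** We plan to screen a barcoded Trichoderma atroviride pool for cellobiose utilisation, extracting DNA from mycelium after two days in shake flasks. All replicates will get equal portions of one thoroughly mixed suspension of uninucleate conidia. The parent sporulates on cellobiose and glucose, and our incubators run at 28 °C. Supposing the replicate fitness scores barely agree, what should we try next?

**Best answer:** The usual suspect would be different starting pools, but your flasks will all come from the same mixed suspension.

Consider what happens afterwards, when separate particles turn into interconnected growth. A population that can no longer remix tends to preserve its early accidents, so each vessel can acquire its own arbitrary winners.

Hyphae elongate and fuse in just this way, which is probably why mycelial scores in this species correlate at only about 0.1. You might blame the library and discard it when it could still yield cellobiose genes. Heavier inocula, extra reads and more flasks are conceivable fixes, but all are untested.

I'd go from spores to spores on agar, and would make that the first attempt. Correlations around 0.6 are a reasonable target, though support for the figure is limited. Save some fresh conidia as a reference, and spread the rest on minimal plates with 1% cellobiose or 1% glucose. Allow about 84 hours for new conidia to mature, then extract DNA from each replicate's well-mixed harvest.

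Don't be put off because mutants with general sporulation defects will be depleted too. They should also decline on glucose, so remove them by accepting only genes that fall against both that control and the starting reference.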